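A hasty reader takes the largest current after repolarizing the sodium channel Nav1.9 for resurgent current, a brief surge produced by accessory proteins. Yet a slower current flows even without them, probably from reopening channels. Controls lacking the proteins expose it. Whenever two sources feed one reading, assigning everything to one exaggerates it.

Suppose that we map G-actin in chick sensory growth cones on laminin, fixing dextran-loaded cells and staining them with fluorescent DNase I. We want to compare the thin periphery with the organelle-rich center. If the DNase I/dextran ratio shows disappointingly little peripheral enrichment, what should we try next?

This stain also pools several sources, and the unwanted ones inflate it. Monomer corresponds to the brief surge, while filament pointed ends and mitochondria, which bind DNase I too, correspond to the slow current. In Aplysia cones their contribution is highest centrally, probably masking some peripheral enrichment. In chick, that is only a suspicion.

Timing cannot separate stains as it does currents, so remove the monomer instead. Extract living sister cells for 3–5 minutes in stabilizing buffer matched to their medium's osmolarity, with 1% Triton X-100 and 10 µM each of phalloidin and taxol. Wash, fix, stain and image as before. Divide extracted by fixed-first DNase I intensity in each region. A larger central fraction would suggest hidden enrichment, whereas a larger peripheral one would put even the weak gradient in doubt.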